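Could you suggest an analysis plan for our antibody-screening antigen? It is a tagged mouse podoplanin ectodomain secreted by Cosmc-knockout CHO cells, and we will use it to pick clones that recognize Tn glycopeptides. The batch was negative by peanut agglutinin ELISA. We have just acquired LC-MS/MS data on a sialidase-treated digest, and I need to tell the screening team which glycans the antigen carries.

Antigen made this way comes from cells whose core 1 synthase gene is intact, because Cosmc encodes only its chaperone. A little Gal-GalNAc may therefore remain, escaping the ELISA yet appearing in mass spectra.

Search serine and threonine for variable Hex1HexNAc1 (+365.1322 Da) together with Tn (+203.0794 Da), since searching Tn alone guarantees a uniform-looking answer. Not every laboratory finds core 1, so test your batch by looking for 162.0528 Da precursor increments and the m/z 366.140 fragment. Should screening require antigen free of core 1, use C1galt1-knockout cells and recheck it.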